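To tell which cortical layer an electrode has reached, physiologists find where slow brain waves invert. Adult depths fail in anaesthetised two-week-old rats, whose undeveloped middle-layer currents let a deeper source prevail. The inversion lies well below the predicted point, so each age needs its own profile.

To count bacteria on a surface, microbiologists swab it or press growth gel against it. The two nearly agree on steel. Assume that agreement on copper and you will greatly overestimate what swabs recover, probably because rubbing and rinsing finish off injured cells.

In both, a relationship belonging to one class is mistaken for a universal one.

**Exercise**

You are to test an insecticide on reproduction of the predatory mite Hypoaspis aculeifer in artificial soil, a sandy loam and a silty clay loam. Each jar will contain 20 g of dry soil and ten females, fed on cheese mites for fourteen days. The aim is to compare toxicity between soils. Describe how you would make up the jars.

**Solution**

It is tempting to borrow the standard 40–60% of maximum water holding capacity. But artificial soil is the adult rat, or the steel, of this problem. Soils with finer pores hold water more tightly at the same percentage, so the rule tends to overstate their available water. Any resulting stress on the mites could be misread as a difference in toxicity.

Unlike the two bacterial counts, which must be kept separate, soils can be put on one scale, that of suction. Measure triplicate retention curves and find the water content of each at about pF 1.6 (−40 hPa), matching artificial soil at 55%. Expect the natural soils to need roughly 65–80% of capacity. Mix the insecticide into nearly dry soil, then top up each jar separately. The target rests on limited earthworm evidence, so first check that undosed mites reproduce adequately at it in all three soils.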